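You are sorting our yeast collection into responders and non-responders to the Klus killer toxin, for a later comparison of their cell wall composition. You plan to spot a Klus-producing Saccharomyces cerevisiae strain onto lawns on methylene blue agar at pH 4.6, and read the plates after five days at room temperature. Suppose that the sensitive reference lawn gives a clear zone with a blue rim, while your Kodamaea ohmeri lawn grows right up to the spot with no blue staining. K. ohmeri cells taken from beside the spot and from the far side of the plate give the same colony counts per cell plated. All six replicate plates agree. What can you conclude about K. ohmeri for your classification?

The reference lawn shows that the producer makes active toxin at this pH and temperature, and six agreeing plates make a spotting accident unlikely. Five days should also be ample for a zone to appear.

Methylene blue could mislead if K. ohmeri took up or reduced the dye differently, but the colony counts don't depend on dye, and they show no loss of viability beside the spot. Growth arrest could escape both staining and counting, but it should leave a thinner lawn, and yours grows right up to the producer. K. ohmeri might degrade the toxin locally, which would affect the explanation for its survival without changing the observation.

So the evidence against killing is good. Your categories, though, are responder and non-responder. This plate test treats those as equivalent to killed and unharmed because it was built around sensitive Saccharomyces, where the response of interest is death. Every readout you have measures whether cells survive and multiply.

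K. ohmeri can also switch between budding yeast and pseudohyphal growth, and stress at the cell surface is a plausible trigger. Cells that sensed the toxin and changed form could still fill the agar, stay unstained and form colonies normally. That is only a possibility here, but it matters for your comparison, because such a strain might bind toxin and remodel its wall while sitting in the group meant to do neither.

I would record K. ohmeri as not killed or visibly inhibited under these conditions, and withhold the non-responder label until you have made one check. Compare cells under the microscope from beside the spot, from the far side, and from beside a toxin-cured version of the producer, which controls for nutrient depletion and alcohols. A change confined to the toxin-producing spot would make it a nonlethal responder. I am confident about its survival, but these plates leave it open whether it responds.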